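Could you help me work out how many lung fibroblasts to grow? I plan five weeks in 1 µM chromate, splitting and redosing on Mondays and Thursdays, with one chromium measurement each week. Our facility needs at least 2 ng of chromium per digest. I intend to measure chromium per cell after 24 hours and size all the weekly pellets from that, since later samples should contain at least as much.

Your estimate treats day one as the minimum, and it may be well above your weekly values. On this schedule, A549 cells settle at about a third of their 24-hour chromium concentration, perhaps through crowding and dilution as they divide. Their counts also fall to around half those of untreated cultures.

Get the fibroblasts' own figures from a two-week pilot, harvested weekly beside untreated and 24-hour samples. Record chromium, cell number, mean cell volume and yield per flask. Volume lets you compare concentrations, while the amount per cell sets pellet size:

Cells per digest = 2 ng × safety factor / chronic chromium per cell in ng.

Use the lower weekly value and a safety factor of, say, two. Divide the answer by the treated yield per flask, then allow for replicates and reseeding. Should your cells contain a third as much each and yield half as many, you would need three times the cells and six times the flasks predicted from day-one uptake and untreated growth.

Make the pilot pellets generous, and order flasks for the full run from its chronic measurements.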